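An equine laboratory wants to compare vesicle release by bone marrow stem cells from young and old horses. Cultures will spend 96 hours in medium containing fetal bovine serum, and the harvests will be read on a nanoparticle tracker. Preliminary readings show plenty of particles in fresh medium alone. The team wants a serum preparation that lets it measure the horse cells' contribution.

The tracker sums bovine and equine particles, so depletion must shrink the first term without suppressing the second. Passing serum through 100 kDa membranes also removes most protein, including growth factors, so apparently healthy cells may multiply slowly even in 10% serum. Precipitation offers similar clearance with approximately quadruple the remaining protein.

Accordingly, add 15 mL sterile 50% w/v polyethylene glycol 6000 per 60 mL serum. Hold overnight at 4°C, centrifuge (1,500 × g, 30 minutes), then sterile-filter the supernatant for use at 5%. Transfer to horses is unproven, so verify both age groups' 96-hour growth against untreated serum.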